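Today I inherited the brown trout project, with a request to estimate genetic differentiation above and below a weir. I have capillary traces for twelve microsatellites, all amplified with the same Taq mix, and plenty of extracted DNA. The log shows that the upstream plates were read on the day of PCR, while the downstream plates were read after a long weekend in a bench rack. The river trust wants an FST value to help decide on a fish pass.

Site and storage are confounded here. In unquenched product, Taq can lengthen already A-tailed fragments by one more base, sometimes completely, so shared alleles could look private and inflate FST. Clean peaks won't tell me whether our panel does this.

I'll reamplify several fish from each site, size an aliquot at once, and immediately put the remainder at −20°C, since 4°C doesn't stop the reaction. If the old downstream peaks sit one base higher or have an extra peak there, I'll retype those plates from DNA before calculating anything.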